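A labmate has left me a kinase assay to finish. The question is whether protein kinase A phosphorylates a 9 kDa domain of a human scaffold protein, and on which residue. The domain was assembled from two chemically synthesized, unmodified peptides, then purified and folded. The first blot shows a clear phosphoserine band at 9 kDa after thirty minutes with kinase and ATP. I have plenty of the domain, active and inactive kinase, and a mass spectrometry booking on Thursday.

Before trusting the band, I should think about where its phosphate could have come from. A eukaryotic protein grown in E. coli can emerge already phosphorylated on serine, threonine and tyrosine, even without a kinase domain. Phosphatase may not clear that, so blots and site maps of such material need a baseline measured on the same preparation.

This domain, though, was built chemically from unmodified peptides. It met no kinase before our assay, so there is no bacterial phosphate to characterize or strip off. I can run the standard experiment.

1. I will set up the complete reaction in buffer containing magnesium and ATP, alongside the ordinary controls: no kinase, no ATP, no substrate and inactive kinase. These check for antibody cross-reaction, contaminating activity and bands contributed by the enzyme preparation.

2. I will incubate everything for thirty minutes at 30 °C, freeze part of the complete reaction for Thursday, and stop the rest with SDS sample buffer.

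3. I will load equal amounts on a gel suited to small proteins, transfer, stain for total protein and probe for phosphoserine, keeping the exposure unsaturated. The kinase's catalytic subunit runs near 40 kDa, well away from my substrate.

4. I will repeat the assay independently. If the 9 kDa signal appears only in the complete reaction, I will call the domain an in vitro substrate.

5. I will digest the saved portion and search the spectra for phosphopeptides. Provided the controls are clean, I can assign confidently localized sites to the kinase. I will record any stretches without peptide coverage as unknown.

6. To confirm the main site, I will order a version with alanine at that position and check that phosphorylation falls.

Whether cells use the same site is a separate question. For now, the first blot looks like a straightforward positive, and I will set up the reactions tomorrow.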